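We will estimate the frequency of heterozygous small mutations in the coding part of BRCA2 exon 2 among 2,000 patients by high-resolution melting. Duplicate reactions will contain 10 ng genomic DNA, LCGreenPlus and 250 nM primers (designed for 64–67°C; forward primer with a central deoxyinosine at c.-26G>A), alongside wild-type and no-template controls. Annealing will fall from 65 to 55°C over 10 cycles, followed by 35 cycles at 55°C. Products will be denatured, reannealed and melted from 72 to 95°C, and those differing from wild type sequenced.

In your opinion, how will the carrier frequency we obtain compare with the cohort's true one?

Consider what the two templates experience in a patient heterozygous at c.-26. As the reaction first cools, each meets a primer offering inosine opposite either C or T. Inosine pairs better with C, so the G allele may be primed somewhat more readily at 65°C. However, the difference lies in the middle of the primer, and the polymerase finds a perfectly paired 3′ end on both. As annealing falls towards 55°C, roughly ten degrees below the design temperature, both are readily occupied. Their descendants also carry a primer-derived site, so the original difference disappears and the bias cannot compound over 45 cycles.

Could an early head start still hide a mutation? Balanced alleles give up to 50% heteroduplexes, a 2:1 imbalance gives about 44%, and even 4:1 gives 32%. You would need roughly tenfold skew or worse to lose much sensitivity, which is unlikely from one central inosine under these conditions.

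At the final reannealing, a strand from someone carrying only the polymorphism finds partners just like those in a wild-type sample, as you intend. A coding mutation has survived copying, because a primer of ordinary length centred at c.-26 ends before the start codon. That strand often pairs with a normal partner, stays paired while cool, and releases dye early during the melt. An occasional heteroduplex may change the curve too little to notice, but in a short fragment like this I would expect that to cost at most a few percent of carriers. Sequencing removes false positives.

I would expect your frequency to closely match the cohort's true frequency of heterozygous small coding mutations, with at most a slight underestimate. Since carriers in this short region will be few, you will most likely find them all, and I would run it as planned.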